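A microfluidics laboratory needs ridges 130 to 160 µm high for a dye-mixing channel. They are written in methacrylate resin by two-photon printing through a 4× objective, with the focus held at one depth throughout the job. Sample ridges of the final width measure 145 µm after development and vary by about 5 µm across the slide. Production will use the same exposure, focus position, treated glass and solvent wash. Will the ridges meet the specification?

Begin with how the height arises. Scanning one plane cures a band of resin, and development leaves a thickness h above the glass. Each further plane, raised by s, lifts the top by that amount. For N planes, the geometric height is therefore

H = (N − 1)s + h.

The first term assumes that the joins between planes withstand the solvent. In tall stacks written at low magnification, that assumption can fail even with apparent overlap, probably because the voxel margins cure weakly. Such parts need their spacing established on developed blocks, and it may be several times smaller than h suggests.

Here the focus stays at one depth, so N = 1. The first term disappears, there are no joins between planes, and H = h. Moreover, h was measured after development under production conditions, so it already includes shrinkage and any loss of soft material.

Use the measurement directly. Ridges of about 140 to 150 µm fall within the specification with roughly 10 µm to spare on either side. Proceed with the existing settings and the usual inspection of the finished channel.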